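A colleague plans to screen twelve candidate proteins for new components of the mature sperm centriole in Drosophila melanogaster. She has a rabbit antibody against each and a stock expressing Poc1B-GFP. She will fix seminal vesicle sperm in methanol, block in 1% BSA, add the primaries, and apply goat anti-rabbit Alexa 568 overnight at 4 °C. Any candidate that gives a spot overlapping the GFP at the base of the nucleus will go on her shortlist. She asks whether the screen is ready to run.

As designed, this screen could shortlist all twelve candidates even if none is centriolar. Under these conditions, most fluorescent goat and donkey IgG secondaries label the nuclear base of mature fly sperm without any primary. That signal partly overlaps Poc1B-GFP, so it would satisfy her definition of a hit. I would revise the plan as follows.

1. Replace the goat conjugate with an anti-rabbit secondary made of chicken IgY or alpaca VHH. This is the most important change, because these reagents avoid the background. Ordering another color or moving from goat to donkey is unreliable, since the labeling occurs across dyes and with both hosts.

2. Prepare one slide of mature sperm with the new secondary alone and another with no antibody. Fix, block and wash them like the screening slides, and image everything with identical settings.

3. Score those controls at the nuclear base of mature sperm. Spermatocytes and early spermatids cannot stand in, because their centrioles can stay blank with a secondary that labels mature sperm.

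4. If she wants to use any images made with the goat reagent, add a slide with that secondary alone. A spot that appears there and is missing from the antibody-free slide reveals the artifact.

5. Keep the rabbit primaries, but validate each separately, for example against matched nonimmune rabbit IgG. A blank secondary control tells her nothing about what a primary binds.

The clean background is known for a few IgY and VHH conjugates applied alone, which leaves open how well they detect a primary at this site. She should therefore record a candidate with no spot as undetected, without calling it absent.

My recommendation is to order the new secondary first and shortlist only candidates whose spot is missing from both the secondary-only and nonimmune slides.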